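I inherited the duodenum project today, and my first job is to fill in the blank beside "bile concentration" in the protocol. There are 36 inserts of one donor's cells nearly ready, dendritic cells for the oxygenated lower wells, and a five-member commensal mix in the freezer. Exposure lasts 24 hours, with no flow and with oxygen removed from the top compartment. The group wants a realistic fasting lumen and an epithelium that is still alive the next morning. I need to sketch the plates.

Most people would start by finding the bile dose that sterile cells tolerate. That could send me too low. In hypoxia, fasting bile can be destructive alone, as can the commensals, while cells exposed to both can do well. I need to decide from the finished co-culture.

I'll run 0, 2, 4 and 8 mM bile salts, 4:1 with phosphatidylcholine, with and without the mix, all over dendritic cells. Adding sterile 0 and 4 mM in air makes 30 inserts in triplicate. I'll measure live/dead staining, Lucifer Yellow permeability, basal cytokines and each strain by viability qPCR.

I'm fixing my rule now. Inserts with both additions must match hypoxic inserts with neither, within replicate spread, and the passing dose nearest 4 mM wins. Dead bile-only or bacteria-only controls won't overrule that. I won't halve the answer untested and risk overgrowth, and I'll check inoculation wherever a co-culture dies.

The evidence behind this is thin, so another donor or mix means running these plates again.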